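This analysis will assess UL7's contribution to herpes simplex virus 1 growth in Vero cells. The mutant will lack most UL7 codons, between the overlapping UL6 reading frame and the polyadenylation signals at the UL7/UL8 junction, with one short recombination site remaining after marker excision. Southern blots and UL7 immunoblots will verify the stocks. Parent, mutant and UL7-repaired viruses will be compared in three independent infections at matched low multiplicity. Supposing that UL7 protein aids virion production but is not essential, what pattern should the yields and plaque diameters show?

My first concern is the neighbours. UL6 encodes the portal and UL8 a helicase-primase subunit, and repair would reverse damage to either along with the UL7 loss. However, their coding sequences and polyadenylation signals are retained, and only a few dozen foreign bases remain. To mimic a tenfold yield defect, expression would probably have to fall severalfold, which seems unlikely from such a small scar.

Next I compare the timescales. A cycle takes roughly 12 to 18 hours, so 48 hours allows about three rounds. A threefold deficit per round would compound to roughly thirtyfold. Starting near 0.01 PFU per cell, though, the parent runs out of cells by about two to three days, after which the mutant can narrow the gap. I would therefore read the difference across the time course.

I expect the mutant to grow, but more slowly, with yields roughly ten- to a hundredfold below the parent before the plateau. Its plaques should be clearly smaller, perhaps around half the diameter, although the premise doesn't fix either magnitude. The repaired virus should match the parent on both measures, supporting a role for UL7 in efficient but nonessential virion production.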